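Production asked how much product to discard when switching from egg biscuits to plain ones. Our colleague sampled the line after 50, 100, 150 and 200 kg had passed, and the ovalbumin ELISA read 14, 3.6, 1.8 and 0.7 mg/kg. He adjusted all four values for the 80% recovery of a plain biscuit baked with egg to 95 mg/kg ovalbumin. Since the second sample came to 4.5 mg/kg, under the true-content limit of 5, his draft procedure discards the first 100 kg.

The discard quantity depends on the low readings, where his correction is least trustworthy. As carryover dwindles, ELISA recovery can fall too, making the line appear to clear sooner than it does. If trace recovery is around 40%, the 100 kg sample holds about 9 mg/kg, and even the 150 kg sample is borderline. Every changeover could then send out noncompliant biscuits. That percentage has slender support and cannot itself set the procedure.

Keep the affected product on hold and rebuild the clearance curve. Bake plain biscuits with diluted egg premix at 0, 2.5, 5, 10 and 25 mg/kg ovalbumin, calculated on finished weight. Extract each several times together with the retained line samples. Convert every sample separately by linear interpolation between the two reference readings surrounding it. Report any sample outside the series as above or below its range.

Then test an independently made 5 mg/kg biscuit. Set the discard quantity at the first sampling point from which all readings stay below that biscuit's by more than the measurement uncertainty.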